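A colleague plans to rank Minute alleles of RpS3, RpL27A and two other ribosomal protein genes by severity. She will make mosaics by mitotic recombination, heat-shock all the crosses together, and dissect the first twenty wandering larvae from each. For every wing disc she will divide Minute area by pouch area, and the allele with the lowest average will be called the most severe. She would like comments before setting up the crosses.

The shared heat shock is sound, but taking the first twenty larvae leaves the sex ratio uncontrolled. For RpS3 and RpL27A, males have lower Minute coverage than females, so a male-heavy sample could make an allele look more severe than it is. For the other two genes, she should record sex and see which way any difference runs.

I would collect about 15 larvae of each sex per allele, both from the same vial, compare the sexes within each allele, and draw up one ranking for males and another for females. Any repeat needs its own same-sex reference genotype, because batches vary. Border apoptosis deserves a separate score, as coverage does not reliably track it.

The leading explanation for the gap is slower relative growth of male Minute cells, ahead of a difference in developmental timing or cell loss that accumulates unseen by one late stain. She should describe low values as low coverage, without calling them stronger competition.

I recommend proceeding with sexed larvae, and turning first to the within-sex rankings if males and females differ.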